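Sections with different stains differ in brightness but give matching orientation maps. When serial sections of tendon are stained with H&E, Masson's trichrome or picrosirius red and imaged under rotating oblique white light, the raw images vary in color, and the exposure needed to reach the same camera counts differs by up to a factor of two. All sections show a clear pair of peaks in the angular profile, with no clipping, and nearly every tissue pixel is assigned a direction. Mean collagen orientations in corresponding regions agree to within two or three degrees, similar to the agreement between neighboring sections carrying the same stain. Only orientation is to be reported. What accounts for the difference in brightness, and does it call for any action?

The brightness difference comes mainly from absorption by the dyes, and it needs no corrective action. Each stain removes a different part of the white spectrum, and the camera is not equally sensitive to the colors that remain, so a twofold range in exposure is unremarkable.

Orientation comes from where the peaks fall as the light rotates, which is set by the alignment of the collagen. Absorption lowers the profile by roughly the same factor at every angle, leaving those positions unchanged. Your results bear this out: the peaks are clear and unclipped, coverage is nearly complete, and different stains agree as closely as neighboring sections with the same stain.

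Carry on setting exposure to suit each stain, holding it constant through each rotation, and pool the orientation results. In the methods, give the stains and exposures and state the two to three degree agreement alongside the same-stain figure, since that comparison justifies combining them.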